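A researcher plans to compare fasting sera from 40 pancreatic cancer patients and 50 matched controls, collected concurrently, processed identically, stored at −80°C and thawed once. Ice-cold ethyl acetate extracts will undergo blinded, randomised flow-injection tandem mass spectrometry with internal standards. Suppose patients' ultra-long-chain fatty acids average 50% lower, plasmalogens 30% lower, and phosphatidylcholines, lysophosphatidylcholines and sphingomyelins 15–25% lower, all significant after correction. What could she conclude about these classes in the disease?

Tandem mass spectrometry identifies lipids by their precursor and fragment masses, and internal standards correct for variation in the measurement. With concurrent collection, identical handling and blinded, randomised runs, group differences should reflect the sera themselves.

Could general breakdown explain so many decreases? It would have to affect patients' samples more, although both groups had the same cold storage and single thaw. Phospholipid hydrolysis also tends to raise lysophosphatidylcholines and free fatty acids, whereas both measured classes fell. A uniform loss of lipid, meanwhile, would lower everything by a similar fraction. Even against a general fall of 20%, ultra-long-chain fatty acids would be down by roughly a further 38%, and plasmalogens by a more modest 12%.

She can conclude that all five classes are reduced in the serum of these pancreatic cancer patients, with ultra-long-chain fatty acids most strongly affected, followed by plasmalogens, and a milder, shared decrease in the choline phospholipids. This is an association with the disease, which makes them candidate markers without establishing whether the changes precede or follow it.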